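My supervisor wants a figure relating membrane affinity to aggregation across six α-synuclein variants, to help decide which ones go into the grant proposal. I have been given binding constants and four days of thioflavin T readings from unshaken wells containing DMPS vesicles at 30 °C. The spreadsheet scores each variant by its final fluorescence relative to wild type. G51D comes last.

That correlation could point the wrong way, because day-four scores can invert. Slow variants on DMPS may idle at baseline or an intermediate level for 200–300 h before reaching some 50 times the wild-type signal.

Before plotting, I need a rerun of 400 h minimum, programmed for 600 h, with wild type's plateau under 1% of full scale to avoid clipping. I'll check circular dichroism at the outset and every 200 h, adding electron microscopy at those later points, as steady fluorescence can conceal structural change. Then I'll test the relationship at several shared times.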